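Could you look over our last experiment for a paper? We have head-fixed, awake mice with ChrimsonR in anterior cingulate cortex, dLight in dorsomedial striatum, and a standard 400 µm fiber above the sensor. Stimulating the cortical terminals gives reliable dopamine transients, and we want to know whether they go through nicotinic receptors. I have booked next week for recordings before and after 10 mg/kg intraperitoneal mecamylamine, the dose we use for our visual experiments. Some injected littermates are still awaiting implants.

Change the route before you start. Systemic mecamylamine at that dose can strongly suppress visually evoked dopamine yet leave the response to cortical terminal stimulation intact. Your visual work therefore does not validate it, and you could wrongly dismiss nicotinic receptors. Peripheral effects limit higher doses, and dimmer stimulation is not a dependable fix. Infuse at the recording site instead.

1. Give the littermates optofluid cannulas, which let you stimulate, record and deliver drug at one spot. The mice with standard fibers can take part only if you add infusion access.
2. Make fresh mecamylamine at 2 µg/µL in sterile saline, filter it, and load a 10 µL gas-tight syringe on a pump.
3. Collect about 7.5 minutes of baseline with a trial every 30 seconds. Begin with 10 ms pulses of 625 nm light at 5.5 mW, delivered singly and in 20 Hz trains of three and ten.
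4. Pump at 0.06 µL/min. At about 10 minutes, when 0.6 µL (1.2 µg) has entered, repeat the recording.
5. Run the same session with saline in every mouse, on separate days in counterbalanced order.
6. Take the peak within two seconds of stimulation. If you z-score, pool the before and after recordings to get one mean and standard deviation.
7. Compute percent remaining as 100 × post-infusion peak / baseline peak, and compare drug with saline within mice for each pulse count.

Expect a little under half of the response to remain. Saline will show how much you lose to fluid and rundown alone. The surviving signal could come from incomplete block, muscarinic signaling, or cortical collaterals to the midbrain.

These settings rest on limited evidence, so pilot them. The solution is also about 10 mM, which may block NMDA receptors. Before claiming specificity, check that evoked acetylcholine or cholinergic interneuron calcium signals persist after infusion.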